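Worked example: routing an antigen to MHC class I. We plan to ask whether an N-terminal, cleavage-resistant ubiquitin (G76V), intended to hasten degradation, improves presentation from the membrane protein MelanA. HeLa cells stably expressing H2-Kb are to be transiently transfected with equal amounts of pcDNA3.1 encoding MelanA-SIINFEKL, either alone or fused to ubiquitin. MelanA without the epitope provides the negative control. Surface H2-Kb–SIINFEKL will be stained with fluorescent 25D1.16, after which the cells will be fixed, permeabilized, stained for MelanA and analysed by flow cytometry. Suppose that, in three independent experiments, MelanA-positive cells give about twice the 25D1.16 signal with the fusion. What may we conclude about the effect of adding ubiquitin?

The 25D1.16 antibody recognises SIINFEKL bound to H2-Kb, and staining before permeabilization restricts the measurement to complexes on the cell surface. MelanA without the epitope sets the background, while the intracellular stain identifies cells expressing the antigen. Twice the signal therefore indicates roughly twice as many displayed complexes, provided that background is small or subtracted.

Could the fusion plasmid simply produce more mRNA? It would have to supply about twice as much, or more if presentation is nearing saturation, and do so consistently in three experiments. Both constructs have the same promoter, backbone and polyadenylation signal, and equal amounts go into the same cell line. Adding roughly 230 bases of ubiquitin coding sequence gives little reason to expect such an increase. Transcript abundance is an unlikely explanation for the difference.

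The direction of the effect also fits how the pathway works. Most class I peptides come from proteasomal digestion, and a membrane protein ordinarily has limited exposure to that machinery. A ubiquitin that resists removal can seed a polyubiquitin chain, sending more of the protein to the proteasome and supplying more peptide for transport into the endoplasmic reticulum and loading onto H2-Kb. Faster degradation is thus the likely mechanism, although this experiment measures presentation and does not give a half-life.

We may conclude that adding N-terminal ubiquitin G76V improves SIINFEKL presentation from MelanA about twofold in these MelanA-positive HeLa cells.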